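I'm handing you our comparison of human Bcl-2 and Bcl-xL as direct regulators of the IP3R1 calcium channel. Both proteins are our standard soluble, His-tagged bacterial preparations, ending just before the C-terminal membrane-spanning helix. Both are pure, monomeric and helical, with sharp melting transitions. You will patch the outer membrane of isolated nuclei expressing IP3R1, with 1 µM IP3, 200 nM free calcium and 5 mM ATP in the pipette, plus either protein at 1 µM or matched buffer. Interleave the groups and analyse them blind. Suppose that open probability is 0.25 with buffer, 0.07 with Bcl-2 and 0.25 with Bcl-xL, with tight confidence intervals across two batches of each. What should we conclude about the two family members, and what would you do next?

It is tempting to say that Bcl-2 inhibits IP3R1 and Bcl-xL does not. That requires each shortened protein to represent its full-length parent, and none of the quality checks tests this. They show that the soluble domains are folded.

Suppose the missing helix matters. Both native proteins are tail-anchored, and anchoring beside a channel can raise the local concentration far above 1 µM. The helix could also contact the channel's membrane region directly. If the soluble part of Bcl-2 binds tightly enough to work alone, while that of Bcl-xL needs its anchor, we would get exactly these numbers from two proteins that both inhibit in cells. Cutting them at equivalent positions does not guarantee equivalent losses, and a second batch simply reproduces the same omission.

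Could something simpler explain the null? Misfolding is unlikely given the melting transitions and monomeric state. Access should be fine, since the pipette faces the channel's cytoplasmic side and Bcl-2 works from there. An open probability of 0.25 leaves room to detect movement either way, and interleaving and blinding make drift or scoring bias unconvincing. Activation and inhibition might cancel at this dose, but landing exactly on the buffer value needs a coincidence, whereas we know the anchor is absent.

I am therefore confident that truncated Bcl-2 lowers open probability by about seventy percent and that truncated Bcl-xL has no net effect under these conditions. Whether the native proteins differ remains open. The tail explanation is unproven, but plausible enough that I would not report a difference between the family members yet.

Next I would prepare full-length Bcl-xL and patch it alongside the truncated version, keeping our present Bcl-2 as the positive control. Because the tail makes the protein harder to keep soluble, match any detergent or lipid carrier across all groups, and confirm that it inserts into the nuclear membranes before trusting another null. If inhibition appears with the tail restored, the apparent inability of Bcl-xL to regulate the channel came from our construct.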